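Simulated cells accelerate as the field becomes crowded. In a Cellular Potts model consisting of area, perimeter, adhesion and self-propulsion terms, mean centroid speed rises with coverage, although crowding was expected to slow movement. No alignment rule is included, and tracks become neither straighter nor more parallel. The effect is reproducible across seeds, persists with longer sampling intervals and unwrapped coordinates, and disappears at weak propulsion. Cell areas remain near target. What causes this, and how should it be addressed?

Most likely, cells are fragmenting and passing through neighbours that should block them. Area and perimeter penalties do not guarantee connected cells, so strong propulsion can split them while areas stay near target. That would explain faster tracks that are neither straighter nor more parallel.

To confirm it, watch a dense run with each cell coloured separately. Count connected components per cell, allowing for periodic boundaries, and plot the fragmented fraction against coverage. Then repeat the density series with a connectivity constraint, changing nothing else. If the rise disappears or reverses as fragmentation goes, treat it as an artefact. The constraint rejects moves, so recheck isolated cell speed and use the weakest propulsion that matches it.

If the rise survives in intact cells, consider two other causes:

- Contacts may be energetically cheap, letting strong propulsion drive copies that are rejected at free edges. Test neutral adhesion, with J(cell,cell) equal to twice J(cell,medium), and weaken adhesion if the trend disappears.
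- Propulsion may be counted unevenly. If only the expanding cell contributes, retraction into medium gets no help, whereas a neighbour can actively invade the rear. Include both the gaining and losing cell's centroid displacement in every copy.

Compare sparse and dense runs, logging acceptance rates by boundary type. Keep attempts per lattice site per step fixed so the clocks match.

Failing that, lower the target perimeter or stiffen the perimeter constraint. This favours jamming near confluence. If your real cells slow well before confluence, make propulsion decrease with contact fraction, and report that as an explicit contact inhibition assumption.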